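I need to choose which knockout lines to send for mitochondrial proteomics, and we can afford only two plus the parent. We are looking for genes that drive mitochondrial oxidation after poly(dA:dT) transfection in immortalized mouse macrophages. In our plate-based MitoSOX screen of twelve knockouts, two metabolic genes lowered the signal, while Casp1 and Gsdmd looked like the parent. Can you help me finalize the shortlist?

Retest before dropping Casp1 and Gsdmd. Your parental reference loses cells to pyroptotic rupture, whereas those knockouts retain more. A few bright cells can match many dim ones, so real drivers may rank last.

Run the parent and candidates, stimulated and unstimulated, with and without 5 mM glycine. It suppresses rupture but preserves the GSDMD pore activity you need to score. Add it an hour before transfection and keep it in every solution through reading.

Before staining, measure supernatant lactate dehydrogenase and calculate percent release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Rank nothing until glycine brings the parent near the Gsdmd knockout. This check matters because evidence for the approach is thin. If release stays unequal, use less DNA or an earlier endpoint.

Divide blank-subtracted MitoSOX by each line's matching unstimulated value, and test the genotype-by-glycine interaction across independent experiments. Shortlist the lines that fall reproducibly furthest below the protected parent. Count cells too, because these knockouts can divert into apoptosis, which glycine will not prevent.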